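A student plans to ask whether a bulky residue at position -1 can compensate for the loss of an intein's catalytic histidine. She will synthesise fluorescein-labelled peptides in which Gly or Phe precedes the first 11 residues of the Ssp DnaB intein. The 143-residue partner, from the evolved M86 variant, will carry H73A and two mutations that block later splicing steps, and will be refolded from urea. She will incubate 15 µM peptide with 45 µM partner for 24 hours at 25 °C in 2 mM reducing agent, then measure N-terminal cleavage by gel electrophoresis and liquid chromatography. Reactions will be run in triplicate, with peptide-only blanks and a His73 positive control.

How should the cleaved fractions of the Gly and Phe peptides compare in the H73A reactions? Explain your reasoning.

Cleavage begins when Cys1 attacks the preceding peptide bond to form a thioester, which water or added thiol then breaks. His73, the block B histidine, promotes this shift by helping to distort and polarise the bond. Without it, flexible Gly lets the bond relax into an unreactive geometry. Phe has fewer ways to fit against the folded intein, so its bulk can plausibly restore some strain, especially in M86, which tolerates non-native residues at -1.

If she reached a wrong conclusion with clean controls, the likeliest hidden step would be assembly. The blanks contain no partner and the positive control contains a different one, so neither shows that both peptides bind refolded H73A equally. However, they share all 11 intein residues that drive association, and the partner is in threefold excess at 45 µM. As a rough illustration, weakening the dissociation constant from 1 to 10 µM would only lower occupancy from 97% to 77%. A severalfold artefact would need much weaker binding or very little folded partner, and 24 hours allows ample time to associate. Assembly is therefore unlikely to explain a large difference.

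I would expect the Phe peptide to show a clearly higher cleaved fraction, with Gly staying near its blank, although rescued cleavage may well be slower than with His73. That would support partial compensation for the histidine by the bulky side chain during the initial N-to-S acyl shift. Her design is suitable for that conclusion, while complete splicing remains untested because the later steps are blocked.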